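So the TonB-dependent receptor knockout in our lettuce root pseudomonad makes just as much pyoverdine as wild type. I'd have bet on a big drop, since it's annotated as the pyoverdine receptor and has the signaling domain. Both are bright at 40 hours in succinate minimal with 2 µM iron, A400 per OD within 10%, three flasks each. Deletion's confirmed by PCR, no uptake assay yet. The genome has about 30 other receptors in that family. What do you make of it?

My first suspicion is that the 40-hour reading is hiding a difference. Receptor signaling boosts pyoverdine synthesis, but the main switch is relief of Fur repression. If your 2 µM iron is a poorly available ferric salt, or has been used up, both strains could accumulate plenty, and a mutant unable to recover iron from pyoverdine may be hungrier, offsetting the lost signal. Your bet was reasonable, since losing FpvA lowers production in P. aeruginosa, but that wiring needn't carry over to your isolate.

The other strong possibility is that you deleted a receptor for someone else's pyoverdine. Root pseudomonads often carry several, complete with signaling domains, and annotation distinguishes them poorly. Check the neighborhood today: the cognate receptor usually sits among the pyoverdine synthetase genes, whereas one elsewhere beside its own sigma and anti-sigma pair more likely handles a foreign siderophore. If yours lies elsewhere, this becomes my favorite explanation. Third, a second receptor may cover uptake, as FpvB does in P. aeruginosa, though that alone wouldn't necessarily preserve signaling.

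The quickest experiment is to grow both strains with a chelator that makes them depend on pyoverdine. Use EDDHA if you have it, or try bipyridyl at roughly 0.1 to 1 mM, with and without about 10% filtered wild-type supernatant. Include an iron-supplemented control. If the mutant struggles and supernatant helps only the wild type, you have the main uptake receptor, and should confirm by complementation. If they grow alike, suspect the wrong receptor or redundancy, and choose the next deletion by synteny and similarity to FpvA and FpvB. A second siderophore can blur this test, so if it's ambiguous, repeat with purified pyoverdine in a synthesis-negative background.

Alongside that, sample every two to three hours from early exponential phase, with no added iron and with 2 µM. Dilute cell-free supernatants into the same buffer, because succinate cultures turn alkaline and pyoverdine absorbance depends on pH. Plot pigment against OD, where a signaling defect should appear as a shallower early rise.

To test induction directly, use fresh 2 µM ferrous sulfate, which can keep synthesis off for two days where ferric chloride switches it on. Your isolate may differ, so check that wild type stays pale, raising the iron if needed. Give both strains 0 or 1 µM of their own purified pyoverdine before the iron, so it binds before precipitation, and subtract that dose from your readings. Induction only in wild type would support receptor signaling.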